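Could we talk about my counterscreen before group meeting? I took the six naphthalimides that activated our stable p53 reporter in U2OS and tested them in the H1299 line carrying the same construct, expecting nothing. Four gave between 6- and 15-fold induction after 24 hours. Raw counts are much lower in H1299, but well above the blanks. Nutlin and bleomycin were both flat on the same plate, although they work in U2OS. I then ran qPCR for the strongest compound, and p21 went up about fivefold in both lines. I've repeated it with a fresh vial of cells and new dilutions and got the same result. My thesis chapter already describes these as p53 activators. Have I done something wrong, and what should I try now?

I don't think you've done anything wrong. Your counterscreen has most likely uncovered p53-independent activity. H1299 cells lack p53, the flat nutlin and bleomycin argue against a cell mix-up, and the p21 result shows that the strongest compound does more than affect luciferase.

My best bet is chromatin damage. Many naphthalimides intercalate, and intercalators that destabilise nucleosomes can switch on both an integrated reporter and p53 target genes without p53. This may not hold for every compound or line, so check by blotting chromatin fractions for histone loss, with CBL0137 as the positive control and bleomycin as the negative. Factors such as Sp1 can also drive p21 without p53. Next is p73, which binds p53 response elements and could explain both readouts. Luciferase stabilisation could also contribute, particularly for the three you haven't checked by qPCR.

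The deciding experiment is to knock down p53 in U2OS and run closely spaced dose curves of all six, with viability alongside and nutlin and bleomycin to prove the knockdown works. Whatever induction disappears is the p53-dependent part. Compare absolute increases as well as fold changes, since losing p53 lowers the baseline. In parallel, test an integrated reporter with mutated response elements in H1299. If it still responds, you have a chromatin, general transcriptional or luciferase effect. If it goes flat, try p73 siRNA. Blot for p53 and p21 at about 6 and 24 hours too, though p53 can accumulate without driving the response. Check your raw reference gene Cts, because intercalators can shift them and inflate fold changes. If the knockdown is ambiguous, borrow a matched wild-type and knockout pair, such as HCT116.

For now, change the chapter to say "activators of a p53-responsive reporter". The two compounds that stayed flat in H1299 are your best candidates for true p53 activators, and the other four may still activate p53 where it's present. I'd present this at group meeting as a finding, since inducing p21 in p53-null cancer cells is interesting in itself.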